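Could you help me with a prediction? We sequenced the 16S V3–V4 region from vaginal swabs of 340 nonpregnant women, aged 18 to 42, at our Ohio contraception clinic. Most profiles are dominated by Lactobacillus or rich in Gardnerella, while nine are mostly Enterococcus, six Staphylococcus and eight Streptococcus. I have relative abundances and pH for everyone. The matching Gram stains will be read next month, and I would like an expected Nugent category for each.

Predict 0–3 for the Lactobacillus samples, 7–10 for the Gardnerella-rich ones, and 0–3 for your fifteen Enterococcus and Staphylococcus samples.

That last call needs the most care. Converting taxa into points gives four for missing lactobacilli and none for cocci, suggesting 4–6. Yet smears from these communities most often score a category lower, so base each prediction on how its subtype actually scores.

1. Match your taxon names to the VALENCIA reference centroids.
2. Compare sample proportions p with each centroid's proportions q using θ = Σpq / (Σp² + Σq² − Σpq). Take the highest, inspecting weak matches and near ties.
3. Keep IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) apart from IV-C1 (Streptococcus). Mark the last as uncertain, since results across IV-C are mixed.
4. Have the slides read blind, then tabulate scores by subtype. Revisit disagreements, recording rods and cocci separately.

Treat pH as supporting evidence only. These subtypes are rare and the evidence is limited, so allow for some higher scores. A low result establishes neither Lactobacillus dominance nor vaginal health.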